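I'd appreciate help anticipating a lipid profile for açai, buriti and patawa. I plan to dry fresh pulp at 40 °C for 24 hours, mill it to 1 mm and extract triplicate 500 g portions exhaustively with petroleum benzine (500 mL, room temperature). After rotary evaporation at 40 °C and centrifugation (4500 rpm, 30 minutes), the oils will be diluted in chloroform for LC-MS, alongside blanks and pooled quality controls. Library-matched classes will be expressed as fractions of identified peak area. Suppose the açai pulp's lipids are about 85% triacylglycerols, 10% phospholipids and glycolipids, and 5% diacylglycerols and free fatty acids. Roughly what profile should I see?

Expect an açai profile made up almost entirely of neutral lipids, with most of the 10% polar fraction missing. As a rough estimate, the oil will be 85 to 95% triacylglycerols, 5 to 15% diacylglycerols and free fatty acids, and around 1% or less phospholipids and glycolipids.

The main reason is the solvent. Petroleum benzine dissolves storage oil very well, but at room temperature it is poor at freeing membrane lipids from dried tissue, where their head groups are held by hydrogen bonds and ionic interactions. Repeating the extraction does little to change that selectivity, and centrifuging the oil can remove further polar material as gums. If you recovered all the neutral lipids and none of the polar ones, your 85:10:5 mixture would become about 94% triacylglycerols and 6% diacylglycerols and free fatty acids.

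Drying may then shift that balance. Fresh pulp at 40 °C stays warm and moist for hours, allowing any active lipases to convert triacylglycerols into diacylglycerols and free fatty acids. The extent depends on the fruit and its handling, so this increase is less certain than the loss of polar lipids, and a very active pulp could exceed my range.

Your peak-area fractions will also differ from these mass estimates because the classes ionise differently. In positive mode with ammonium adducts, triacylglycerols should dominate, followed by diacylglycerols, while free fatty acids will barely register. Blanks and pooled controls will not reveal the extraction bias, and the triplicates can agree closely while sharing it.

Buriti and patawa should show the same general pattern, which you can fairly report as the composition of the extracted oils. To describe the pulp itself, quench a fresh portion in hot isopropanol, extract it with chloroform and methanol, and quantify with internal standards for each class.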